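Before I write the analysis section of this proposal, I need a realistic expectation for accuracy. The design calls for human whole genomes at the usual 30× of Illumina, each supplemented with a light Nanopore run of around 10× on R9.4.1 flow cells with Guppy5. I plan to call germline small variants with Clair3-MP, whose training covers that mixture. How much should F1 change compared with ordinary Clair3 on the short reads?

A thin layer of noisy long reads can make a joint callset worse than one from good short reads alone. So I should expect F1 to fall, with the error, 1 − F1, roughly tripling. Training on this mixture doesn't prevent that.

The long reads probably contribute weak candidates and conflicting indel alleles in repeats. But the workflow and model change too, so I can only assign the loss to the joint pipeline as a whole.

What would buy an improvement? Taking Nanopore to 30× should beat Clair3 overall, although genome-wide indels would still lag.

Labs get differing results here, so I'll budget for a check. I need one chromosome from a truth genome outside the training set, with my chemistry, downsampled to my depths. I'll call each platform with its best caller, call both together, and score SNPs and indels separately. Then I'll divide the joint error by the lower single-platform error, resampling if that comes out near one.

The proposal will specify Illumina-only Clair3, with joint calling adopted only if that ratio falls below one.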